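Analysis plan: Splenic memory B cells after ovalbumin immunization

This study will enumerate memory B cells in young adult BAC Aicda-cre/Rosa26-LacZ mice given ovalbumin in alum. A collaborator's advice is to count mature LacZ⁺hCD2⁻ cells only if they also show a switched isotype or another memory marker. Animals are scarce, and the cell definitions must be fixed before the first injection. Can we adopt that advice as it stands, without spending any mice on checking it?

No, a check is needed, because laboratories get differing results. The advice has a real basis: young unimmunized mice of this genotype label splenic transitional T2 cells roughly as frequently as mature B cells, so LacZ alone cannot certify memory. We will measure T2, mature and germinal center labeling in three unimmunized, age-matched animals, gated against a Cre-negative littermate. Near-zero T2 labeling with well-labeled germinal centers will justify the ordinary gate. Substantial T2 labeling will make additional memory evidence mandatory, and we will accept the genuine cells lost.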